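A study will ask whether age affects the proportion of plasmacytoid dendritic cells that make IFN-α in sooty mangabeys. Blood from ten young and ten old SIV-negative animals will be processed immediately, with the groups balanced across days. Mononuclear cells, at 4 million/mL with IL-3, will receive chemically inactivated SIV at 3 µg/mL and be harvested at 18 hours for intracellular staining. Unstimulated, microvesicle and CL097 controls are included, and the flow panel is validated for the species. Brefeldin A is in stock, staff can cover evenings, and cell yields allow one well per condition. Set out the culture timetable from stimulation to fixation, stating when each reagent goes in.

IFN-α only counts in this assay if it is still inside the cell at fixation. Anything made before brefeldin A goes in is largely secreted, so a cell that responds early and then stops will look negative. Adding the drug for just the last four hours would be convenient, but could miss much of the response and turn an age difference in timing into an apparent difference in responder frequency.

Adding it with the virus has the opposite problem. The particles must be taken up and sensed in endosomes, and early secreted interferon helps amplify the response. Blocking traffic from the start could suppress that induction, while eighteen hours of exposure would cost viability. The block belongs between the onset of the response and its decline, but I cannot reason out where those fall in a mangabey. Experimental measurement has to supply that. In this species, IFN-α message can be strongly induced two hours after inactivated SIV and then fall away, and a block at two hours can capture the response. The evidence is thin, but waiting much longer risks losing responders. Comparing blocks at two, four and eight hours on one separate blood draw would show whether this holds in these animals.

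I would use the following timetable, whose intervals and concentrations are empirical. At 13:30, plate the freshly isolated cells at 4 million/mL with 1 ng/mL IL-3. At 14:00, add SIV at 3 µg/mL, matched microvesicles, 10 µM CL097 or medium to the respective wells. At 16:00, add brefeldin A at 10 µg/mL to every well and leave it in. At 08:00 the next morning, harvest, apply the viability and surface stains, and fix, ready for permeabilization and IFN-α staining. Keep these intervals identical for all twenty animals.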